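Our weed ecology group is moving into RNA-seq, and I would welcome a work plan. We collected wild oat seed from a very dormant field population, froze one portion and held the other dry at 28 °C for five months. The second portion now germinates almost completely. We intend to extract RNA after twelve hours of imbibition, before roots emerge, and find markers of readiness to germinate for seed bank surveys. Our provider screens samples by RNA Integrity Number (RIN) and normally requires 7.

Measure RIN separately for each portion in a pilot before you commit to that threshold. Months of warm, dry storage can lower the RIN of seeds that germinate perfectly well, and early imbibition cannot be counted on to restore it. For rough planning, allow a loss of two units, so that a dormant score of 8.5 becomes 6.5. That allowance comes from red rice and may not fit wild oat, so let your pilot set the real figure. Storage damage and the breakdown of stored transcripts are both plausible causes, though neither is proven.

Then proceed as follows.

1. Show the provider the pilot traces. If the gap appears, agree on accepting scores near 6, because the normal rule could reject every non-dormant sample. Use one library method that tolerates partial degradation, such as ribosomal RNA depletion with random priming, for both portions.

2. Put both portions in every extraction batch. Uniformly lower scores in stored seed, alongside intact dormant controls and full germination, indicate a treatment effect that another extraction is unlikely to fix. Look for a bench problem if controls also decline, replicates are erratic, or scores are well under 6.

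3. Add a second incubation for both portions, such as several days at a temperature you have confirmed is too low for germination. This should supply another low-RIN group. You need that check because RIN will track dormancy, and simply including it as a covariate can remove real biology.

4. After sequencing, compare the number of expressed genes, the most abundant transcripts and sample clustering. If the first two are stable and only one low-RIN group separates strongly, degradation probably does not drive the separation. Individual transcripts could still be biased.

5. Choose markers cautiously. Raised expression of fermentation or respiratory genes may reflect recovery from storage, and so may say little about dormancy in buried seed.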